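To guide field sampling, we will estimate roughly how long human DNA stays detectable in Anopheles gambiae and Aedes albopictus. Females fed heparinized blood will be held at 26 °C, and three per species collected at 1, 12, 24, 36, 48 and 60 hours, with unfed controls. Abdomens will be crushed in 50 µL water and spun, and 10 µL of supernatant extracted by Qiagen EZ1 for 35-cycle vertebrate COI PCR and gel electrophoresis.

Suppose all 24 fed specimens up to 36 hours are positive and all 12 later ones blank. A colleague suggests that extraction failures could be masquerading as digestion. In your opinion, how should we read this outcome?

We should read this as digestion, with human DNA detectable by this assay for about 36 hours and lost by 48 hours in both species at 26 °C.

Extraction failure is a poor explanation because it has no reason to track meal age. The same automated method worked in all 24 earlier specimens, so failures are evidently rare, and they would have to strike all 12 later ones and no others. A failed run could do that only if it contained exactly the late samples, whereas the timing fits normal blood digestion well. For field sampling, aim for freshly fed females, within roughly 36 hours of the meal, and preserve them promptly.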